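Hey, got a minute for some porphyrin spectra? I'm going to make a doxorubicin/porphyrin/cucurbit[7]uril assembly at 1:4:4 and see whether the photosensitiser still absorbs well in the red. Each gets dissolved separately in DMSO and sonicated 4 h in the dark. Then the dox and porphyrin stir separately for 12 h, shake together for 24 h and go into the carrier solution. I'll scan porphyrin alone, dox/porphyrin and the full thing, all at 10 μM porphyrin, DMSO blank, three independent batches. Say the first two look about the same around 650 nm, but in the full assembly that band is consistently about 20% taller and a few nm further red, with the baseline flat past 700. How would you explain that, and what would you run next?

The change appears only when cucurbit[7]uril goes in, so my first thought is whether the carrier adds absorbance that a DMSO blank wouldn't remove. It would need a chromophore at 650 nm, though, and it has only urea carbonyls on a saturated framework, which absorb in the far ultraviolet. Undissolved carrier could scatter, but that would lift the baseline past 700 nm, and yours is flat. Neither explains a taller, shifted band.

That leaves the porphyrin itself. Its longest-wavelength Q band responds to its surroundings, and association of the carrier with its substituents can change solvation or conformation, or break up porphyrin stacks. With concentrations matched and three batches agreeing, 20% is a credible change. Doxorubicin alone evidently does little to that band.

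Next I'd titrate cucurbit[7]uril into 10 μM porphyrin, with and without doxorubicin, keeping the solvent composition constant. Follow both the Q bands and the Soret band, using a shorter path length if the Soret is too intense. A change that levels off would support binding, and comparing the two series will tell you whether doxorubicin contributes. Proton NMR could then locate the contact, and a singlet oxygen assay under red light would show whether the extra absorption is useful.

I'd read your result as a carrier-induced change in the porphyrin's environment. The photosensitiser still absorbs well in the red, and about 20% more strongly at that peak.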